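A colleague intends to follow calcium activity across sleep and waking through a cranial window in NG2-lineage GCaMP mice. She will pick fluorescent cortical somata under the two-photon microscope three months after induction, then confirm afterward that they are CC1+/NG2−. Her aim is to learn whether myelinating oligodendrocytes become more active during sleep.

Those markers cannot establish that her cells make myelin. In cortical slices from one NG2-lineage GCaMP3 line, CC1+/NG2− cells chosen by live fluorescence lack myelin basic protein (MBP), even three months after induction. She also chooses by fluorescence, so she should check her own preparation. She should relocate the imaged cells in fixed tissue, stain for GFP and MBP, and call them myelinating only where their processes join MBP+ sheaths. The imaging can proceed, with the cells described until then as putative differentiating oligodendrocytes selected by live fluorescence.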